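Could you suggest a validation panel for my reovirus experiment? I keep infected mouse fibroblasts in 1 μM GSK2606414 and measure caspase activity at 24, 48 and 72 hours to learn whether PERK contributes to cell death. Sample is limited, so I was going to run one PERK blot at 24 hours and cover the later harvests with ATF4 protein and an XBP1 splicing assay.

Spend your sample on PERK, phospho-IRE1α, total IRE1α and a loading control at all three harvests. Include mock and infected cells with and without drug, plus a tunicamycin pair.

An early blot can miss a second effect that develops later. During Zika infection of A549 cells, this compound partly dampens IRE1α phosphorylation at 48 and 72 hours despite sparing it at 24. Your proposed late markers would miss that, because ATF4 and XBP1 splicing subside even as both sensors remain phosphorylated. Use them only where your infected vehicle controls show a signal. Evidence from one cell line and virus strain cannot predict the direction or timing in fibroblasts.

Score PERK inhibition by loss of its slower band. For IRE1α, divide phosphorylated by total signal and calculate 100 × (1 − drug ratio / vehicle ratio) for each harvest. Test paired log ratios from at least three independent experiments.

If IRE1α moves, try a dose series at that time, although titration fails to separate the effects in the Zika system. Without a selective dose, report both effects and repeat the caspase assay after PERK depletion.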